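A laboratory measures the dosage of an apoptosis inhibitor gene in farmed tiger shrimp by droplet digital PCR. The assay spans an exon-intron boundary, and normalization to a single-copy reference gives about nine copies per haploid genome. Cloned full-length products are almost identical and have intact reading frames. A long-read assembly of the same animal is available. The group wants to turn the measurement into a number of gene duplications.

Reading nine copies as eight host duplications could credit the shrimp with an expansion that belongs to a virus. Droplets count templates wherever they lie, and large integrated DNA viruses can carry intact host-like genes, introns included.

Suppose the assay detects H host loci, plus k targets in each of V viral insertions. It then reports N = H + kV. No improvement in precision separates these terms, so V needs its own measurement.

Locate the targets in the assembly and align their surroundings. If similarity runs through neighboring genes, extend a consensus to the ends of the shared unit, possibly hundreds of kilobases away. Search it with protein profiles for viral polymerase, capsid and envelope genes. Map it back and calculate V = nonoverlapping matched length / consensus length. Each complete insertion has two ends, so half the number of element-host junctions should roughly agree.

If kV approaches nine, the virus may supply most of the signal. Confirm which targets lie inside it, report those separately, and assess duplication only among targets in ordinary host sequence.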